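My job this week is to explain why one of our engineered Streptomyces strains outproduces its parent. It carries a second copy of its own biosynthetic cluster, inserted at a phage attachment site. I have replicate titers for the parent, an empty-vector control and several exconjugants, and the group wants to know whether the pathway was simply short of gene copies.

I must first delete the native cluster, confirm that production stops, and put a single verified copy at that attachment site. Our insertion changed location as well as number, and a moved copy alone can match two copies or gain nothing. Labs disagree, so I have to check this background.

Then I will ferment independent clones of all types together. If the moved copy matches the two-copy strain, relocation suffices. If it only matches the empty-vector control, I can credit dosage. An intermediate titer points to both.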